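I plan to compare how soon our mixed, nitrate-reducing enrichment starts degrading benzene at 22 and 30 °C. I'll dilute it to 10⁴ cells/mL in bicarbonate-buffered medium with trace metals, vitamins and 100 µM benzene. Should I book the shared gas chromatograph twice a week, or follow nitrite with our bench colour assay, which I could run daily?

Your second option credits one activity with a product that a whole community makes. Any such total overstates the named contributor, and does so most when that contributor is barely active. Ecologists meet this when they sum fungal "plant pathogens" in grass pots: an apparent change in disease pressure can come from one fungus that probably lives on moss.

Your degraders share the nitrate with many other organisms, so nitrite would date the onset too early, and you might compare the temperature responses of the wrong bacteria.

Book the chromatograph. After a dilution like yours, cells can multiply and make around 0.5 mM nitrite with the benzene untouched, probably by feeding on additives such as the vitamins. Accumulation actually slows when benzene starts to go, so a steady early rise suggests little or no degradation. At each temperature, measure benzene in replicate bottles beside uninoculated controls, and define onset as a sustained fall below those controls. Report early nitrite simply as nitrate-reducing activity.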